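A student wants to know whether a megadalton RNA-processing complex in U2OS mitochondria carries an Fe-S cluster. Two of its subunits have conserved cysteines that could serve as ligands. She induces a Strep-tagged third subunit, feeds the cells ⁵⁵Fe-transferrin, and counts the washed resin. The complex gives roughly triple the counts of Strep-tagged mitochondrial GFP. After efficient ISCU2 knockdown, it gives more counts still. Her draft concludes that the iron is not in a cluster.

**Does the increase justify her conclusion?**

No. Losing a core assembly factor triggers an iron-starvation response, and the imported iron collects in mitochondria, probably as aggregates that follow the resin. If background is one unit and the cluster adds two, a background rising above three units gives more counts even with every cluster gone.

**Which experiment should she do?**

She should knock down both candidate ligating subunits, which can eliminate the binding site without disturbing cellular iron. Keeping the same bait and GFP control, she labels again, verifies that lysate ⁵⁵Fe per milligram is comparable, and divides resin counts by input protein. A decline toward GFP supports specific binding. Blots of bait and partners show whether assembly was affected, and rescue with RNAi-resistant wild-type versus cysteine-substituted subunits tests the ligands.

**Will ISCU2 knockdown always mislead?**

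It will not. Labs have had mixed outcomes, and small soluble proteins or cleaner preparations may behave well. She can find out for her system by measuring lysate iron and GFP-resin counts under the knockdown.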